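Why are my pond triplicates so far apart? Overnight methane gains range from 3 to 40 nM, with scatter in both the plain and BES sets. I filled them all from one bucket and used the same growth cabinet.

My best bet is that the bottles got different amounts of particles. Flocs, algae and zooplankton separate within minutes in a bucket, and one rich clump can dominate a bottle's methane production. Scatter in both sets points away from BES dosing as the main cause. Pass the water through 200 µm mesh, stir gently while siphoning, and alternate between treatments as you fill. Keep an unscreened set if you need the whole pond's rate.

Next most likely is that they didn't start equal. Pond water is usually well supersaturated and loses methane from an open bucket, so at 500 nM, a 7% difference between first and last bottles would cover nearly your whole range. Fill quickly from the bottom of each bottle, overflow two or three volumes, and seal immediately. Number them in order and take time zero bottles at the beginning, middle and end.

Bubbles and leaking seals come third. Methane strongly favours the gas phase, so a 1 mL bubble in a 100 mL bottle can hold about a fifth of it. Use fresh butyl stoppers, reject crimps that turn, and look for oxygen bubbles in the morning. A measured headspace in every bottle makes small bubbles unimportant. Light and temperature also vary within a cabinet, so keep the bottles on one shelf, equally far from the lamps, in random order.

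To separate these in one night, fill twelve bottles with screened water and twelve with unscreened, then measure six of each immediately and the rest next morning. Scatter at time zero means filling or measurement, and five injections of a standard, which should agree within about 3%, will check the GC. Scatter that develops only in unscreened water means large particles. If both sets spread overnight, compare the gains with position, bubbles and visible fine floc.

If a high background is swamping the gain, bubble the water with air for 20 minutes before bottling and use five or six replicates.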